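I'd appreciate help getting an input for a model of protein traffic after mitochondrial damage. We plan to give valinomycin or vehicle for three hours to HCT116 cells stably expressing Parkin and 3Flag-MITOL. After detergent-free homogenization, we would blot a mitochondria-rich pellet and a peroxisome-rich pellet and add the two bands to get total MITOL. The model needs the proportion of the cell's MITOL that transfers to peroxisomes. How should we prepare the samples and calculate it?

Your denominator matters most, because the pellets may not contain all the MITOL. When HeLa cells transiently expressing it are needle-homogenized, a considerable share remains in the 20,400 × g supernatant despite its four transmembrane segments. How much remains at 100,000 × g in a stable line is uncertain, so measure it as you go.

1. Treat with 10 µM valinomycin or vehicle for three hours, including parallel coverslips. Keep the p97 inhibitor NMS-873 out of the cultures, where 10 µM completely blocks relocation.
2. Homogenize with four Potter-Elvehjem strokes in 20 mM HEPES-NaOH (pH 7.5), 0.25 M sucrose, 1 mM DTT, 2 mM EGTA and EDTA-free protease inhibitors. Adding 10 µM NMS-873 here is optional and of unproven benefit.
3. Clear nuclei at 800 × g for 5 minutes.
4. Spin the supernatant at 3,000 × g for 10 minutes. This pellet, P1, contains mitochondria and some peroxisomes.
5. Spin the remaining liquid at 100,000 × g for 30 minutes. This pellet, P2, is peroxisome-rich and nearly free of mitochondria. Save the final supernatant, S.
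6. Blot equal cell equivalents of P1, P2 and S for MITOL, Tom20, PMP70 and LDH.
7. Calculate P2 / (P1 + P2) for MITOL. Expect about a quarter with vehicle and roughly a third to a half with valinomycin. This describes pelleted protein only.
8. Calculate P2 / (P1 + P2 + S) and S / (P1 + P2 + S) for each condition to account for all recovered postnuclear MITOL.
9. Fix the coverslips intact and image MITOL against Tom20 and PMP70.

Use the treated-minus-vehicle change in P2 / (P1 + P2 + S) as an index of transfer, since some peroxisomes land in P1. Enter S as unassigned material, and give the model a cytosolic compartment only if imaging backs one.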